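It is easy to pronounce a mouse healthy because it clings to an inverted grid for a full minute. Impaired mice can manage that too, probably by staying still and anchoring their tails and hind feet. A test that scores only success overlooks defects whenever there is another way to succeed.

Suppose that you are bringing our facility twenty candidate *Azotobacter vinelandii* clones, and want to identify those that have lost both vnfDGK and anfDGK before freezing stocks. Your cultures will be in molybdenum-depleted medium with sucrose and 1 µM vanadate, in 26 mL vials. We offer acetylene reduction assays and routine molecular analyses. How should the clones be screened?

A screen by activity would infer missing parts from failed performance, and compensation can keep performance normal. Gas production is your hanging time, the deleted nitrogenases are the lost grip, and the extra hold is probably NifDK. This normally molybdenum-dependent protein accumulates in the double mutant and plausibly accepts vanadium cofactor. Keeping only inactive clones could mean throwing away every correct one.

A true double mutant can make about as much ethylene as its parent here, with the same 0.6% ethane, so ethane is no proof that an alternative nitrogenase survives. Whereas the mouse needs a harder task, your defect can be inspected directly. Screen both loci by PCR, then immunoblot derepressed candidates for NifDK, VnfK and VnfG. Correct clones should show abundant NifDK and neither Vnf subunit. If you also book gas analysis, send cell-free blanks and ask us to calibrate every clone for parental output.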